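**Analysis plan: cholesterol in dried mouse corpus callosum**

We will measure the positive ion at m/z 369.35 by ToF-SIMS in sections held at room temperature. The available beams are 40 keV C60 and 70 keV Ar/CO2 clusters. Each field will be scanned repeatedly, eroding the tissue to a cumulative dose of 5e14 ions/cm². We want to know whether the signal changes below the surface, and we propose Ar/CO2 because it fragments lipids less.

Molecular counts depend on how much material is ejected and ionised, as well as how much survives intact. In a single low-dose pass over dried brain, impacts mostly meet fresh surface, and C60 can give more cholesterol signal than the gentler Ar/CO2. Our fields, however, receive 5e14 ions/cm², so later scans sample material that has already been bombarded. Damage accumulates, making gentleness a sound reason for our choice. We will therefore use Ar/CO2 as proposed, keep the dose per scan constant, and plot m/z 369.35 counts against cumulative dose.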